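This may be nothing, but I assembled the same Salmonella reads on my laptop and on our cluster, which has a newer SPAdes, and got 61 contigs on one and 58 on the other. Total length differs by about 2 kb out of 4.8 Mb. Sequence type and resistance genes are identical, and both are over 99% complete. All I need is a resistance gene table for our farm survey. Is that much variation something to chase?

No, that's normal variation between SPAdes versions. A 2 kb difference is about 0.04% of the genome, and a few contigs more or less usually reflects how repeats and short, low-coverage fragments were handled. Your sequence type and resistance genes agree, so either assembly will do.

For the survey table, I'd do the following:

- Assemble every isolate with one version and the same settings. The cluster is the convenient choice, and the --isolate option suits typical high-coverage Illumina data.
- Run AMRFinderPlus with --organism Salmonella, so you also get resistance point mutations, such as those in gyrA. ResFinder with PointFinder is just as reasonable if you already use it.
- Record the software versions, database release and thresholds for your methods. A database update is more likely to change your table than a SPAdes update.

The only hits worth a closer look are partial genes at contig ends, where mapping the reads to the reference gene will usually show whether the whole thing is there. If your tool reports aac(6')-Iaa or aac(6')-Iy in nearly every isolate, footnote it or leave it out of the resistance counts, as these chromosomal genes are normally silent in Salmonella.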